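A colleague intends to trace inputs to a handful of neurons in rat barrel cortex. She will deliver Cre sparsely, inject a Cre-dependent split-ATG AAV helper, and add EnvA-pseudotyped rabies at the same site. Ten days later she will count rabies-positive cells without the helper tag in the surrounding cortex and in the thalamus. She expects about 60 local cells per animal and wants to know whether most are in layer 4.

The usual approach counts every tag-negative, rabies-positive cell as an input, but a missing tag does not prove that the virus crossed a synapse. In mouse dorsal hippocampus, a small dose of split-ATG AAV2/1 helper with CVS-N2c rabies labels up to about 20 nearby cells without any Cre, and they lack clear tag staining. Probably the helper leaks enough TVA receptor to admit rabies, but too little tag to detect and too little glycoprotein for distant spread. The size of this background in rat cortex is unknown, so she must measure her own. It could matter greatly among only 60 cells.

1. Inject a few rats with the same helper and rabies lots, at the same doses and site, omitting Cre.
2. Perfuse them at ten days too. Labelling in Cre-injected brains increases with survival time, so the comparison needs equal intervals.
3. Stain and count them like the experimental brains, recording local and thalamic cells separately. The medial entorhinal cortex stays clean after mouse hippocampal injections, but that cannot vouch for the thalamus.
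4. Look for the helper tag in thalamic cells of the experimental rats. Some AAV serotypes infect through axons and could establish starters there.
5. Take the highest local control count. Treat any experimental local count at or below it as indistinguishable from background.
6. Subtract that number from both the layer 4 count and the local total. If layer 4 held 45 of 60 cells and the highest control had 12, the share would drop from 75% to 33 of 48, about 69%. The majority would stand, although the adjusted percentage has not been validated as a connectivity measure.

If control counts are negligible, she can count as planned. If the controls show thalamic cells, she must control for background there too. If they show substantial labelling only locally, she should leave the thalamic counts alone and report a layer 4 majority only if it survives step 6.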